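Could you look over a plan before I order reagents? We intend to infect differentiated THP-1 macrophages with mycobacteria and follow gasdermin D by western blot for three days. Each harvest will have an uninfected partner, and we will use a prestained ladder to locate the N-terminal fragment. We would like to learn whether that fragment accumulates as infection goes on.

Add a lane of differentiated THP-1 cells treated with LPS (100 ng/mL, 4 hours) and then nigericin (20 µM, 30 minutes) to every gel, using 12% Bis-Tris. Mycobacterial infection of these cells produces a GSDMD doublet at 30–32 kDa, and just the top band lines up with the pore-forming fragment in that control. Neither a ladder nor agreement between two antibodies can make the assignment. Build your fragment time course from the band that aligns with the control. Plot its neighbor separately as unassigned, and state whether including it alters the trend.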